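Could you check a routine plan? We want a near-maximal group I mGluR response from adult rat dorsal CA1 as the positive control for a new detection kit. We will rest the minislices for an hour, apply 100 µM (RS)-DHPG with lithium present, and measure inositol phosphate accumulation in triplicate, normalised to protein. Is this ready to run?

You are counting on one conventional dose to give nearly the largest response, so I first asked which measurement earned it that reputation. A concentration that tops out one readout can leave another halfway up its curve. That happens with DHPG in this very tissue: 100 µM yields only about half the attainable long-term depression (LTD), for unknown reasons, and the largest dorsal LTD takes about 1 mM, with the plateau checked at 3 mM.

That mistake, however, requires carrying the dose over from one kind of readout to another. Inositol phosphate accumulation is a standard receptor assay, the kind that 100 µM nearly saturates, and you are inferring nothing about synaptic depression from it. Your control should give the strong signal you want, so run the triplicates at 100 µM as written.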